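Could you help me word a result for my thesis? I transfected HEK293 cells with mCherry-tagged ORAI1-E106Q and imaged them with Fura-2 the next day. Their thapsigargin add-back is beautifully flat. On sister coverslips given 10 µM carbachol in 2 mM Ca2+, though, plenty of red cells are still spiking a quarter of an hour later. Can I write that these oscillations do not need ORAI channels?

Most people would first cite that add-back as proof of full block, but a trickle too small for Fura-2 can apparently keep stores supplied. Your mutant largely stops oscillations in HSG salivary cells, yet may only thin them out in HEK293.

Before writing, repeat the carbachol run with controls, mutant cells and ORAI triple knockouts side by side. Expect the knockouts to quit after a few spikes at most. Then give the mutant cells 5 µM Gd3+. If they outlast the knockouts but stop in Gd3+, leftover entry was probably driving them.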